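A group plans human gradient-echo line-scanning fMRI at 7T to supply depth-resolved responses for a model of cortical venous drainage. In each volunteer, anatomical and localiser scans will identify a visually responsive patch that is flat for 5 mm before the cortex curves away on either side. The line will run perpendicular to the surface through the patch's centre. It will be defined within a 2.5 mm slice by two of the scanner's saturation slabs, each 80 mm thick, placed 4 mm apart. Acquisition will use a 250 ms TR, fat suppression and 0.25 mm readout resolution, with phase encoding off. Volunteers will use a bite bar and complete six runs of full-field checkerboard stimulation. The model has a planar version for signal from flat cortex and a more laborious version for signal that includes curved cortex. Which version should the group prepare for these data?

A 4 mm line centred on a 5 mm flat patch leaves half a millimetre to spare on each side, and the 2.5 mm slice is narrower still. The bite bar should keep movement small, and 0.25 mm sampling gives roughly eight to ten points across the cortex. Geometrically, the planar model fits, provided that the recorded signal comes from the intended line.

The whole slice is excited, however, and without phase encoding, everything at a given readout position is summed. Only the saturation slabs exclude the surrounding tissue. Their 80 mm thickness should cover the relevant width at the back of the head, and fat suppression reduces the scalp's contribution. But how completely do they suppress the cortex beneath them?

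A slab's edge has a transition width that scales with its thickness. Even a transition of 5 percent would span 4 mm here, far more than the margin available. Partly saturated tissue would therefore extend into the cortex that curves away, while signal within the gap would be reduced. Farther out, the uneven transmit field at 7T leaves saturation incomplete, and some magnetisation recovers before excitation. Repeating saturation every 250 ms helps, but the suppressed region is large. For illustration, a 3 percent residual across 80 mm of tissue equals 2.4 mm of unsuppressed tissue, against a line only 4 mm wide.

If that extra signal were static, it would mainly dilute the percentage response. A full-field checkerboard, though, activates the neighbouring cortex too. Where that cortex bends, its superficial layers and pial veins occupy readout positions assigned to deeper layers of the flat patch. Their strong responses would broaden or distort the depth profile, and a planar model would absorb that mixing into its drainage parameters. Averaging six runs would preserve the bias.

The size of the contribution depends on the actual pulse profiles and each volunteer's folding, but it is unlikely to be negligible with so narrow a margin. The group should prepare the version that includes curved cortex.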